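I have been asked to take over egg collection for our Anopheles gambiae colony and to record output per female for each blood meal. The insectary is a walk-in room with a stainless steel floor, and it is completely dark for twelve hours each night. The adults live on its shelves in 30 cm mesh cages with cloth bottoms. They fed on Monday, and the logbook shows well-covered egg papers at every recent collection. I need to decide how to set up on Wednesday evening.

The steel and the darkness make me pause. When this species is housed in a large cage with a reflective floor, females often lay on that floor overnight, probably because it resembles water and a small unlit dish is hard to find. Counts then come out too low. In such a cage I would put the dish beside the resting shelter and aim a dim lamp at it until morning.

But what can my females actually reach? They are inside 30 cm cages, with cloth beneath them. The steel belongs to the room, and they cannot land on it. The dish will always be a short flight away, and the logbook confirms that these cages yield well. A lamp has no problem to solve here.

I will follow the usual routine. Before dusk on Wednesday, each cage gets a dish holding a wet sponge covered with filter paper, and the room goes dark as normal. On Thursday morning I will count the eggs on each paper and divide by the number of females in that cage.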